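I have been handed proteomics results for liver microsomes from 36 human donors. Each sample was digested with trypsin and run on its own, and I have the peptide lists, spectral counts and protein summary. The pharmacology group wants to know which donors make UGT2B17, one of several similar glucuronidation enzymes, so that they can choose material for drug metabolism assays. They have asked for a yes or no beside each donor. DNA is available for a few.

Above all, I need to judge each donor on two things together: how much of the enzyme's distinguishable sequence appears, and how strong those same peptides are compared with other donors. A liver without the gene can still yield several "unique" peptides, even at a 1% false discovery rate. Accepting two could overcall presence, while insisting on zero might leave me with no negatives.

I will keep peptides matching UGT2B17 and no relative, and map them onto the mature protein. The residues they cover in at least one donor make up my scorable region. Each donor's coverage is then 100 × residues covered by exclusive peptides / scorable residues. The summary's coverage column probably includes shared peptides, so I will ignore it.

Next I will pick non-overlapping exclusive peptides spanning that region, compare their counts donor by donor, and plot coverage against their mean count. If two groups emerge, my cutoffs go in the gap. A donor with a confirmed deletion of both copies would show me our background, if we have any.

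Nearly complete coverage with consistently strong counts earns a yes. Scattered traces earn a no. Anything intermediate or discordant stays unresolved, including strong signal over only part of the protein, which could mean a divergent allele, truncation or fusion.

I will repeat this for UGT2B7, which should be abundant throughout. If it drops alongside the target, I suspect loading or run quality. Then I will have representative donors sequenced, because this test has little validation and unknown error rates. My "no" only means no convincing intact protein, since very low expression could look like deletion.

Without clear positives, enough peptides or a gap, I will just report abundance. Any follow-up mixing donors in a tandem mass tag batch will need intensity comparisons with known negatives in that batch, because coverage would mislead.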